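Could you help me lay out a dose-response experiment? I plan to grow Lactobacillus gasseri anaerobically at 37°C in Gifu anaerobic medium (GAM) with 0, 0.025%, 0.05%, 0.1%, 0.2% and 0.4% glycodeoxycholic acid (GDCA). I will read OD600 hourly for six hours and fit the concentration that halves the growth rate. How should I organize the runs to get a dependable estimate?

Your upper doses may not stay liquid. On anecdotal evidence, GAM gradually solidifies with 0.1% GDCA, which would make those readings unsafe to fit. First incubate every dose, with and without cells, for six hours under assay conditions, tilting hourly. Start the real series at 0.05% and below, adding higher doses only if they flowed throughout. If the fluid doses never halve growth, don't extrapolate. Instead, score growth on MRS agar containing 0, 0.1%, 0.25%, 0.5% and 0.75% GDCA after five anaerobic days at 37°C, and report a minimum inhibitory concentration.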